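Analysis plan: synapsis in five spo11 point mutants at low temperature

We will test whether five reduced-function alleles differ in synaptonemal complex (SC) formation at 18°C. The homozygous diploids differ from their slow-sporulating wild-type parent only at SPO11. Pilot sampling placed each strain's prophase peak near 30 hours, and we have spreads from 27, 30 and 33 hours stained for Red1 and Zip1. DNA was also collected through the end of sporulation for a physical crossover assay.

The strains will be compared directly from the existing slides. Long, cold incubations become misleading when cells are held in prophase, as with an NDT80 deletion, because the added time restores synapsis to some weak alleles far more than to others. Our strains carry no change outside SPO11 and can leave prophase normally. Thirty hours is simply how long this background takes to reach its peak in the cold, so no new strains or corrections are needed.

1. We will score at least 100 Red1-positive nuclei in each sample.
2. Nuclei with at most one Zip1 line will count as lacking SC, since a lone line may be a polycomplex. Two or more lines will count as partial SC, and lines throughout the nucleus as full SC.
3. The primary outcome will be (partial + full) / Red1-positive nuclei at 30 hours. The secondary outcome will be full / (partial + full).
4. We will check the order against the flanking samples and look for rough agreement with crossover levels.

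Consistent differences will be reported as effects of the alleles at 18°C.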